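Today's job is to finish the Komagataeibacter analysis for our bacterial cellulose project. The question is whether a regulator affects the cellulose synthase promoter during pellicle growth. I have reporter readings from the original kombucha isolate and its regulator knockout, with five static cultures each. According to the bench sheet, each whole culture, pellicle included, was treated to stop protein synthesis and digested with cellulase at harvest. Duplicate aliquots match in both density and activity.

Do these readings represent cells making a normal matrix? I'd doubt it if the smooth suspensions came from deleting a cellulose synthesis gene, because that can change how a promoter responds to a regulator. Here, though, both strains grew with the pathway intact, and the cellulose was removed only at harvest. The aliquots agree, so this pair is enough. I'll normalize activity to density, compare the two groups on a log scale, and send back the fold change and absolute difference, with their uncertainty, as the regulator's effect during pellicle growth.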